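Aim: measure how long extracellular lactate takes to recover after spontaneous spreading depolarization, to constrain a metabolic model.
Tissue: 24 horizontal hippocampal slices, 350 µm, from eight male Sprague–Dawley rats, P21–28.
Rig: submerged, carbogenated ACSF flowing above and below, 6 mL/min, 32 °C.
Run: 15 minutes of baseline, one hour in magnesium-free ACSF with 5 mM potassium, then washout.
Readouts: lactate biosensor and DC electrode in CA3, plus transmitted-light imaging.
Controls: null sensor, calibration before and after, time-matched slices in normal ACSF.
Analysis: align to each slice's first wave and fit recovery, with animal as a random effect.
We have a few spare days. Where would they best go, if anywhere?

Every recovery fit depends on a slice producing a wave, so the limiting quantity may be the number of events. Spreading depolarization generally ignites when local extracellular potassium escapes its usual ceiling of roughly 10 to 12 mM. The bath supplies 5 mM, leaving neuronal activity to build up the rest faster than uptake and diffusion remove it.

How does this rig affect that balance? A slice occupies perhaps 5 to 10 µL, while 100 µL of fresh ACSF arrives each second. With both faces washed, no cell is more than 175 µm from an effectively unlimited potassium sink, a diffusion time of a few tens of seconds. A sharp burst could outrun that, but gradual accumulation is opposed. Good oxygen delivery at 32 °C also helps the sodium pumps keep up.

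Magnesium-free ACSF should favour epileptiform discharges, but those need not become spreading depolarizations. There is a real risk that many of the 24 slices would discharge for an hour without providing a wave to align to.

Is measurement a comparable concern? Lactate sensors typically respond in seconds to tens of seconds, against a recovery likely to take minutes. The null sensor and paired calibrations address interference and drift, and DC recording with imaging should distinguish a propagating wave from a seizure. Lactate will also escape into the bath, so the recovery time includes washout, but that affects how the model represents the result, and matters only once there are events to fit.

I would spend the spare days measuring wave incidence in about six slices from two additional rats, using the exact rig and solution with just the DC electrode and imaging. If most produce a wave early enough to follow recovery before the solution changes, run the study as written. If waves are rare or absent, trigger them with a brief focal KCl application away from the CA3 sensor, and describe the result as recovery after evoked spreading depolarization.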